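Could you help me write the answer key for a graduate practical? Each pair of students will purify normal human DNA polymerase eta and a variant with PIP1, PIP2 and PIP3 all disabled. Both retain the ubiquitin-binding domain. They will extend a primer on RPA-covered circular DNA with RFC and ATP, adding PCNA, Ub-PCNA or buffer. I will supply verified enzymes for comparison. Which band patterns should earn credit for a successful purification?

Give credit when the variant makes less product with both PCNA and Ub-PCNA than with buffer. A key saying "no effect" or "rescued by ubiquitin" would penalize good work, because the ubiquitin-binding domain needs at least one PIP box to produce net stimulation.

Have students first confirm that the clamps stimulate normal enzyme, and troubleshoot if they don't. Next, they should check that the variant's buffer lane is clearly measurable and resembles your verified sample. They then read its clamp lanes against that buffer lane. Nobody should repeat a purification because those two lanes are weaker.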